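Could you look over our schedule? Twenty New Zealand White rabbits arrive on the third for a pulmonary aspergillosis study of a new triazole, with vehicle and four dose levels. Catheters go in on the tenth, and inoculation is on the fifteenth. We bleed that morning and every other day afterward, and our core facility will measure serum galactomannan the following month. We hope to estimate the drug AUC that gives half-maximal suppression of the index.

Some uninfected rabbits have persistently high galactomannan, with indices above 3, which makes their treatment response unreadable. With four per group, you cannot afford to discover that next month.

Book two earlier assay runs. Before the tenth, test everyone against a cutoff fixed in advance, starting from 0.5. Confirm positives on fresh serum and swap out any that remain positive. Retest on the fourteenth, and allocate and inoculate only once the report is back. If a third failed, you would need about thirty rabbits, but evidence on frequency is thin, so check this shipment before buying many spares.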